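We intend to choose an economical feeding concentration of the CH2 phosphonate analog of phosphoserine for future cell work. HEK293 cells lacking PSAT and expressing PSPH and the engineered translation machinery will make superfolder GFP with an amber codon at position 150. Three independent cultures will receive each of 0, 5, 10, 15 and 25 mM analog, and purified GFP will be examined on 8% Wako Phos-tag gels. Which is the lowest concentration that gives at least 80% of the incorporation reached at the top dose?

Basis of the measurement. The dose decision depends on assigning the right band. On these gels, GFP with the analog at position 150 migrates far more slowly than either its serine or its phosphoserine form, and it is resolved while those two still overlap. The analog's pKa would suggest a long run and a search for an intermediate band, but that search would miss the product.

1. Standards. Every gel will carry serine, phosphoserine and analog GFP made in E. coli. The zero-dose samples will show the background at the analog position.

2. Electrophoresis. We will start from 25 mA for 100–120 minutes and settle the time using the standards. A gel is acceptable when the analog standard stands clear above the other two. Overlap of serine and phosphoserine is no reason to reject or extend a run. Running until they separate is unnecessary and may spread the analog band, although that effect is less certain.

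3. Scoring. Using unsaturated images, we will subtract local background and measure the upper band aligned with the analog standard and the lower band. For each culture, f = upper / (upper + lower). Lanes without detectable GFP will be reported as unmeasurable.

4. Interpretation. The fraction should climb with dose to roughly half at 25 mM, so a substantial lower band is expected. In these cells, that band carries glutamine at the amber codon despite running with the serine and phosphoserine standards. We will count it as GFP without analog.

5. Identity. Tandem mass spectrometry will confirm the residue at position 150 in the upper band.

6. Decision. We will average f across the cultures at each dose, report its spread, and multiply the 25 mM mean by 0.80. If that mean were 0.50, the threshold would be 0.40. We will adopt the lowest tested concentration whose mean reaches the threshold.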